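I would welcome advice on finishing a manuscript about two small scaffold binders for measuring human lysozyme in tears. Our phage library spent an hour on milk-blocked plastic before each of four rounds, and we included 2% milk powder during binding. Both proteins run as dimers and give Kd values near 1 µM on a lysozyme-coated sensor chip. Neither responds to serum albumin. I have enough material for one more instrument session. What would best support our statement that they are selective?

Spend that session comparing lysozyme with purified bovine α-lactalbumin, its structural relative in your blocker. Four rounds of exposure to milk do not demonstrate that binders to it were eliminated. Either clone could bind it as strongly as lysozyme and still give your clean albumin result. There is too little evidence to give you odds, so measure both clones.

Note the α-lactalbumin preparation's calcium status and immobilise it as you did lysozyme. Flow each binder over both surfaces in a doubling series from roughly 0.08 to 10 µM. Include albumin, and cytochrome c if a channel is free, at the highest concentration only. Pass the unselected scaffold over every surface to check that any binding was acquired.

Using the same fitting model, divide each clone's α-lactalbumin Kd by its lysozyme Kd and publish that ratio. Call the affinities apparent, since dimers can bridge immobilised molecules, and flag values above your concentration range as approximate. If the ratio is close to one, drop the selectivity claim for that clone and consider another blocker with α-lactalbumin counter-selection, followed by retesting.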